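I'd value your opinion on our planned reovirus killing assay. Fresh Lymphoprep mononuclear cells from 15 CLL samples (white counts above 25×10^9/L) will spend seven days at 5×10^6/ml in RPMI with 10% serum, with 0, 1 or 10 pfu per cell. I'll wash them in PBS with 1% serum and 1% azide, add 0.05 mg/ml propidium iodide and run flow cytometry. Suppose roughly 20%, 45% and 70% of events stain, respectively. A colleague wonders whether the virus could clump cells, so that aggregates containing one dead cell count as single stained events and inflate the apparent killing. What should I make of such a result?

The obvious reading is dose-dependent killing above a 20% background, which is reasonable for week-old CLL cultures. Could my clumps produce that alone? If death stayed at 20% and cells stuck together randomly, each event would need roughly three cells for 45% to stain, and five or six for 70%. That would be wholesale aggregation surviving washing and pipetting, with glaring changes in scatter and event counts. A more realistic 10% doublets would add under two percentage points, and routine singlet gating would remove most of those. So clumping doesn't worry me. I'd read this as real, dose-dependent killing, with viability about 31% and 63% lower than in untreated cultures.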